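Maltose-binding protein is used to calibrate fluorescence measurements of distance, since it offers two known shapes: open when empty, and closed around maltose. Yet protein from mammalian cells can be closed from the outset, probably gripping a host ligand despite extensive washing. Add maltose and nothing moves.

You might decide that the protein ignores its sugar. The broader point is that a system already supplied with something has little response left to give, however much it depends on that thing.

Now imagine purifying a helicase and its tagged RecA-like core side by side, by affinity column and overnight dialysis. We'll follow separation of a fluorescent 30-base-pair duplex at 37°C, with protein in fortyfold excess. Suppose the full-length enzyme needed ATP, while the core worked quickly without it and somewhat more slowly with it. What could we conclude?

Again we'd be calling a protein empty because we had washed it. ATP stands where maltose stood, and nucleotide from the expression host could be the unseen occupant. We would underestimate the requirement, and might announce ATP independence or discard a good preparation as contaminated.

We could say only that the core unwound DNA without added ATP. Such a core can apparently carry enough nucleotide through both purification steps to do this, even when full-length protein carries too little. Slowing by ATP is unexplained, but doesn't exclude carryover.

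Before favoring a nuclease or passive melting, compare A260/A280. About 1 for the core and 0.6 for the parent would point to bound material. Dialyze further until the core approaches 0.6, then retest. If it now works only with ATP, report dependence consistent with co-purified nucleotide. If it fails both ways, suspect damaged protein.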